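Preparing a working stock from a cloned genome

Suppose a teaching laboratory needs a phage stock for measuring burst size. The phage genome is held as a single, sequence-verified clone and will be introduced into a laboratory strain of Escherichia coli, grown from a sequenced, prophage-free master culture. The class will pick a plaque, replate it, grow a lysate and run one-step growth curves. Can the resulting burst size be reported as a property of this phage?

Yes, and routine plaque picking is enough here. The answer depends on where the phage comes from.

An isolate from nature calls for more care. Two dissimilar genomes can persist in a stock through three or more plaque purifications and a cesium chloride gradient, with only one particle form visible by electron microscopy. This is known from a single freshwater cyanophage stock, and its frequency and cause are unknown. For a new isolate, one therefore assembles all clean sequencing reads de novo and counts the genomes before crediting a trait to one phage.

This class starts from one verified genome, and its host has no prophage to contribute another. With ordinary aseptic technique, there is no source of a second genome, so a search for a companion phage would add nothing to the exercise.

Pick a well-isolated plaque, replate it, and grow and titer the lysate. Run the growth curve, divide the number of phage released by the number of initially infected cells, and report that burst size as the phage's own.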